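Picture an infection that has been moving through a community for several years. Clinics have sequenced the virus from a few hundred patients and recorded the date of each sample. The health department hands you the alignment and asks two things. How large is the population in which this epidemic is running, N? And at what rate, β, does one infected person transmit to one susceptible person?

You might fit BEAST2's birth-death SIR model. But in v2.1.3 with default priors, N tends to come out about fivefold high and β about tenfold low, even when chains converge. Keep it for removal and sampling rates, where it does better, and cross-check N and β by approximate Bayesian computation with a tree-shape kernel.

Build a rooted, dated, bifurcating tree. For each parameter proposal, simulate ten trees pruned to your tip count. Ladderize every tree and divide its branch lengths by their mean.

Similarity K sums Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over all internal node pairs, one from each tree. Here d² sums squared differences in child branch lengths, and tips or mismatched child configurations score zero. Average K(A,B)/√[K(A,A)K(B,B)] across simulations to get k.

With uniform priors and symmetric proposals, run 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

The evidence for this bias is limited and labs disagree, so test both methods on simulated alignments resembling yours.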